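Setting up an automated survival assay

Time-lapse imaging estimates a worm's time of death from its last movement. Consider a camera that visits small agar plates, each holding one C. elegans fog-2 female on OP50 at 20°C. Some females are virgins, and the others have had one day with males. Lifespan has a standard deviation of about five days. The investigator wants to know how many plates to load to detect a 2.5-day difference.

The number of plates depends mostly on how many females will die of old age, which may be only 40–45%. The 10% allowance that serves for ordinary hermaphrodites would leave this assay with about half the deaths it needs.

Over half of virgins can rupture, extruding the intestine through the vulva. Drying on the wall is rare by comparison. Brief mating almost eliminates rupture, but supplies enough sperm for reproduction to continue as egg laying deteriorates, so about half of mated females are lost to internal hatching. A camera prevents neither event and may score both as ordinary deaths.

1. Calculate the age-related deaths required per group. For 80% power at two-sided 5% significance, use 16 × (standard deviation / difference)². Here that gives 64.
2. Divide by retention. A value of 0.40 calls for 160 plates per group, and a cautious 0.33 calls for 194.
3. Allow separately for unsuccessful pairings. If about 70% succeed, pair 229 females to fill 160 positions, confirming mating by the presence of progeny.
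4. Write down the criteria for each exclusion before loading. Inspect every animal's final images, and record the day and cause of its loss.
5. Run a pilot on the instrument until all animals have died, since stopping early can miss late ruptures. These planning rates rest on limited evidence, and findings elsewhere are mixed. Diet, temperature, handling and sperm supply may shift them, so substitute your own values.
6. Tabulate exclusions by cause and group. Matching totals can conceal that the groups were selected in different ways.
7. Report lifespan as conditional on escaping rupture and hatching. Because censoring these events may also introduce bias, repeat the comparison with both treated as deaths.

If the instrument has too few positions, run several batches with both groups represented in each.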